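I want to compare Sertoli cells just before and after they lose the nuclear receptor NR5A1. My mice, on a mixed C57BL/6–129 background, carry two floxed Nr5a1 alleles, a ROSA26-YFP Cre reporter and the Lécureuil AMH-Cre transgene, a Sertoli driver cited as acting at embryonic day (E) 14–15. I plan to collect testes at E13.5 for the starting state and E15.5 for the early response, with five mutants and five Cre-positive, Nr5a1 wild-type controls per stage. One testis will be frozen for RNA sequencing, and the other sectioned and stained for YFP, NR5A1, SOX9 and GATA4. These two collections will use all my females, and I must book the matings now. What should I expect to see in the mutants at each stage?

The E13.5 collection is a starting state only if NR5A1 is still present then. Sertoli cells begin transcribing endogenous Amh at about E11.5 to E12.5, and the factors that activate it, including SOX9 and NR5A1, can also act on the transgene's AMH promoter. The cited E14–15 indicates when activity is evident, but does not exclude earlier recombination. Excision is irreversible, so even weak Cre expression steadily accumulates deleted cells.

Lingering protein could preserve the baseline, but probably not for long. Sertoli cells are dividing rapidly, so dilution adds to degradation. If excision starts near E12.5, a day could remove much of the NR5A1. YFP reports a separate locus and needs time to accumulate, so only NR5A1 staining within SOX9- or GATA4-positive cord cells can settle this. Leydig cells will retain NR5A1 and partly mask its loss in whole-testis RNA.

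Earlier deletion also changes the meaning of E15.5. NR5A1 supports Sox9, Amh and Sertoli cell survival, so two days without it could alter cell numbers as well as transcription. Bulk sequencing would then mix direct responses with tissue damage. Cre toxicity is covered by the Cre-positive controls, while the mixed background should mainly add scatter if embryos are staged carefully.

The main risk, which I consider more likely than not, is that E13.5 mutants already have YFP-positive cords with NR5A1 reduced or absent in many Sertoli cells, although GATA4 and most SOX9 persist. By E15.5, expect little Sertoli NR5A1, fading SOX9, better-preserved GATA4 and possibly disorganised cords with fewer cells. The severity is less certain than the early onset, though findings on that onset also vary from lab to lab. Book the matings for E12.0–12.5 as the candidate baseline and E13.5 as the early response, and stagger them so that the first litter is stained before the remaining females are committed. If Sertoli NR5A1 is already reduced in that litter, move the baseline half a day earlier.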